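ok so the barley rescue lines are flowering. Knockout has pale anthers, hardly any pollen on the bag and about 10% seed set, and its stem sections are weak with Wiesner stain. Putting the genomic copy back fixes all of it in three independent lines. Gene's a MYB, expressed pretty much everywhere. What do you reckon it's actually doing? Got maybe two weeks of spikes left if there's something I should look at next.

My best bet is that it's needed for pollen development, perhaps in the tapetum, given the pale anthers. Failure to split is also possible, but weak stem staining doesn't show that. Wiesner mainly detects coniferaldehyde residues, so even barely stained anthers can be lignified and open normally. The rescue ties both traits to the MYB, but it could affect them independently.

First see whether knockout anthers split on time, alongside wild type and a rescue, and crush mature, unopened ones in iodine potassium iodide. Plenty of plump, dark grains with late or failed opening points to failed release. Sparse or empty grains point to pollen development, though both could occur.

If they stay shut, check endothecium thickening and compare Wiesner stain with UV autofluorescence at identical settings. Losing both suggests less lignin, while retained fluorescence suggests altered composition. Pollinate a few emasculated knockout spikes with wild-type pollen to check female fertility.

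While you have spikes, fix staged anthers in FAA for sections and freeze some for qPCR of tapetal genes, or lignin genes and secondary wall cellulose synthases, depending on what you see.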